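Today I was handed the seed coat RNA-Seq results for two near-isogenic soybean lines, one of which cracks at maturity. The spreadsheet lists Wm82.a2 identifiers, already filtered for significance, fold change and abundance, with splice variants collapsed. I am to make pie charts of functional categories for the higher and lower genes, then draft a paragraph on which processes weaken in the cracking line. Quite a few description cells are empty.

I should separate out ribosomal DNA models before calculating any percentages. Wm82.a2 calls dozens of them genes, and unequal rRNA carryover could push them through all those filters in one direction, filling perhaps a quarter of one pie. Descriptions won't reliably reveal them, so I'll BLAST the transcripts against nuclear and organellar rRNAs, starting at 90% identity over 100 bases. Ribosomal protein genes stay. I'll tabulate each direction with and without the matches, then request a reanalysis excluding them for the charts. Evidence on how often this happens is slim, so my tally will have to tell me.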